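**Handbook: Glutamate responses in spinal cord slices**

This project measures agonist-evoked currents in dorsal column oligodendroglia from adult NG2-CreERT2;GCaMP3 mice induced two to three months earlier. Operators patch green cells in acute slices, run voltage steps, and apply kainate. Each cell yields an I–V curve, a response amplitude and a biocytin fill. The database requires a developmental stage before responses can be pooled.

Enter linear, CC1+/NG2− cells as "differentiating (putatively premyelinating)" until sheaths are demonstrated. That profile precedes myelination, and GCaMP3 weakens with maturity, so visible cells tend to be immature even in adults.

1. Note that targeting used live fluorescence, because this limits which stages the responses represent.
2. Stain for myelin basic protein (MBP) alongside CC1 and NG2, which cannot identify myelinating cells by themselves. Allow four nights in primary antibody with 1% Triton to aid penetration.
3. Require stained myelin at the cell's depth before accepting a negative, since antibodies enter dense white matter poorly.
4. Trace fills in optical sections about 0.3 µm apart, because crowded sheaths overlap in projections. Change the entry to "myelinating" only for continuity with MBP+ sheaths.
5. Compare recorded stages with those in anti-GFP-stained cord sections. Evidence for the dimming is qualitative and comes from cortex, so it needs checking here. If amplification uncovers myelinating cells, target them with a reporter shown to remain bright.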